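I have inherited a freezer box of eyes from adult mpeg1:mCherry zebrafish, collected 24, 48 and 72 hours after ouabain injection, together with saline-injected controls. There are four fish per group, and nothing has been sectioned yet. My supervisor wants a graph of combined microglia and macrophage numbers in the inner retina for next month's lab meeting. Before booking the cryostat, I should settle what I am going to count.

Counting red cells would be quickest, and it would look convincing in the saline eyes, where essentially every leukocyte expresses the reporter. But many macrophage-like cells are mCherry-negative during these first three days, so I would flatten the very rise I am supposed to plot. Insisting on double labelling would do the same.

I therefore need L-plastin staining, with a green secondary and DAPI, on three or four non-adjacent 5 µm sections per fish. Any intact nucleus wrapped in green cytoplasm counts, red or not, while swallowed pyknotic nuclei do not. I will plot cells per 100 µm along the base of the outer nuclear layer, because the tissue changes thickness.

Could the extra cells be neutrophils? I will save neighbouring sections from every time point for Mpx and H&E. I expect little Mpx and mostly vacuolated, debris-laden cells, but if neutrophils are plentiful I will subtract them.

I have no dependable figure for the shortfall, so I will also work out 1 − (double-positive / L-plastin-positive cells) at each time.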